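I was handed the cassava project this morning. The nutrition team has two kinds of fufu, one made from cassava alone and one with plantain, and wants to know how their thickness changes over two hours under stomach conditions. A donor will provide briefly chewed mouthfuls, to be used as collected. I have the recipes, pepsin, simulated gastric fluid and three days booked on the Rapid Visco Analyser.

What will actually be in the cup? I will have a dough-like lump in watery fluid. Against a smooth wall, the paddle could simply push it in circles, and I would record something that says little about the digest. The lump needs a stationary edge.

My first job is therefore to fit three plastic baffles, 1 × 1 × 50 mm each, running vertically up the wall at 120° intervals. That takes the tightest gap from 1.9 mm to around 1 mm. Shaving the paddle to prevent jams is tempting, but would probably let the lump escape again, so the standard one stays. I will check that nothing rubs and that warm acid does not loosen the strips.

I will discard three initial mouthfuls while the donor's chewing and saliva steady, then measure bolus dry matter for each fufu. The load is 3.1 g divided by that fraction. Water takes it to 25% solids, and a 1:1 dilution with gastric fluid, pepsin and acid gives about 25 ml at 12.5% and pH 3.

I will start with 120 rpm, 37 °C and 120 minutes, logging each second from time zero. Those conditions come from cereal work and may not suit fufu, so I need a pilot in which I inspect the paddle for a clinging lump. A quiet trace would not prove breakup. After any change to speed or baffles, I will lock both and run randomised triplicates.

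Final baseline viscosity will be my comparison, though only a relative one in this altered cup. I will leave the spikes unsmoothed, because they probably mark fragments catching. When they end hints at disintegration speed, without giving fragment sizes or counts. Finally, I will neutralise each digest with bicarbonate and wet-sieve it the same day through meshes from about 3 mm to 0.25 mm as an independent check.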